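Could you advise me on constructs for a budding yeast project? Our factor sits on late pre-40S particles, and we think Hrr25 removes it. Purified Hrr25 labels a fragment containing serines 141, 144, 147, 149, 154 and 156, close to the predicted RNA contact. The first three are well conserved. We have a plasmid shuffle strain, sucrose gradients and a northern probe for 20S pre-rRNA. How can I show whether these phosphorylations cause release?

Most people would start with a six-alanine mutant and dissect it only if it grew poorly. Here that could end the project with a false negative. Extra substitutions near the RNA contact may weaken binding until the factor leaves without Hrr25, erasing a defect that fewer substitutions would expose. Put the partial mutants into your very first shuffle.

Your priority is the alanine triple at 141, 144 and 147. Those sites are conserved, and their spacing suits Hrr25, a casein kinase 1. Also make the 141/144 and 144/147 pairs, the triple plus 149, and the six-site mutant. Change 149, 154 and 156 together to examine their contribution to binding. Finish the set with glutamates at 141, 144 and 147.

Spot all the strains beside wild type and the empty-vector strain, if that survives. Blot gradients from each and calculate the particle-bound share of total factor. Take forward the one with the highest share, even if it is only a double mutant.

With a true release block, you should see delayed maturation, probably as accumulated 20S pre-rRNA. Overexpressing that allele may also slow wild-type cells. The corresponding glutamate allele should relieve the defects, but glutamate does not always substitute for phosphate. If everything is mild, retest the subsets with a weak mutation in an adjacent subunit that helps displace your factor.

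Next, label the partial and six-site proteins with Hrr25. Should the six-site version label less yet support better growth, test for bypass. See whether it washes off particles at lower salt, or keeps leaving them when Hrr25 is depleted.

Those checks matter because this reversal rests on one protein, with loosened binding only inferred. Three is no magic number, and if your sites are redundant, you may need all six changed to see anything.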